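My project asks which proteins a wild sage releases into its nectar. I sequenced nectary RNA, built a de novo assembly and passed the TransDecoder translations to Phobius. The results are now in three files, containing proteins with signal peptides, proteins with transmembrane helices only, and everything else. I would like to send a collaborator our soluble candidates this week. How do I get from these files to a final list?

Go into the helix-only file, cut each protein with an early helix back to the closest methionine preceding that helix, and repeat the Phobius run. Some of your nectar proteins may be in that file because TransDecoder included sequence ahead of the genuine start codon. Their signal peptides then sit too far inside and get classified as membrane segments, so the first file alone would be incomplete.

Try helices that begin in the first 70 or so residues, and include 5′-partial entries. That limit has not been validated, so raise it if you keep recovering proteins close to it. An entry without an upstream methionine stays unresolved, and a cut counts only if Phobius now finds a signal peptide. Move the successes into your first file, then clear that file of anything still containing a helix.

Tell your collaborator which sequences you shortened, because the false-positive rate is unknown and genuine anchors can slip through. Favor those whose plant homologs begin at about the same place and whose cleavage sites a second program supports.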